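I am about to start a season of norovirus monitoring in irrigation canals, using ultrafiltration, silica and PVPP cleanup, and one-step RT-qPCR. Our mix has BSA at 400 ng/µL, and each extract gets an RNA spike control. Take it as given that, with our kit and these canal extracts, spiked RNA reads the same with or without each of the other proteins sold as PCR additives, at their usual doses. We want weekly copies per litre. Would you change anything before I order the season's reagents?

A hasty answer would have you buy T4 gene 32 protein and expect Ct values several cycles earlier. It does give that gain for norovirus in at least one purified water concentrate, where BSA alone achieves little. However, labs disagree on the benefit, so the deciding test is your own spiked extract with and without 25 ng/µL.

You have already told me that extra proteins change nothing with your kit and water, which answers that question. Order your usual reagents, use the BSA mix for both standards and samples, and keep the spike controls.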